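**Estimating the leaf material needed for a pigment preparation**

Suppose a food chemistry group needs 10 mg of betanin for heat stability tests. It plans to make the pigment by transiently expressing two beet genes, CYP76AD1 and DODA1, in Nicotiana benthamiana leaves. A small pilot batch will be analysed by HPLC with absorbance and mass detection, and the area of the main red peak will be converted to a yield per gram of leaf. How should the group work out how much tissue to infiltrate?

A hasty estimate would size the whole preparation around the wrong compound. With no added glucosyltransferase, these leaves accumulate a small amount of betacyanin that is mainly gomphrenin I, the 6-O-glucoside of betanidin. Betanin, the 5-O-glucoside, reaches trace levels at most. Since both absorb maximally at 538 nm and give [M+H]+ at m/z 551.1, the error would pass both detectors and carry through to the stability tests.

The pilot should therefore include leaves that also express the 5-O-glucosyltransferase Db5GT, which makes betanin the main betacyanin and gives far more pigment. Use 35S-driven genes and cultures diluted to OD600 0.2. Run extracts from both treatments beside betanin and gomphrenin I standards on an RP18 column at 0.6 ml/min, with a 20-minute gradient of 2–22% acetonitrile in 0.1% formic acid. Confirm that the standards separate, then quantify only the peak at betanin's retention time against a betanin calibration curve.

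The tissue required, in grams, is 10 mg divided by the product of betanin content (mg/g) and fractional purification recovery. Base this calculation on the Db5GT leaves, and scale up that mixture.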